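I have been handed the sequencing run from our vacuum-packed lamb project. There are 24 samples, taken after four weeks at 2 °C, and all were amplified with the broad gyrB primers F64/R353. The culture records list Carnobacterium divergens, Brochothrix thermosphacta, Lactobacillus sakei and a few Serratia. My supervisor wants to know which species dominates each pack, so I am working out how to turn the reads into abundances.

These reads come from two genes, because in Firmicutes the primers also copy the paralogue parE. It makes up about 70–95% of Carnobacterium reads and 80% of Brochothrix reads, but only 30% for L. sakei and none for Serratia. If I kept gyrB alone, I could name the wrong winner.

I will therefore match against both genes and divide each species' gyrB plus parE count by the sample's total for both. Double counting is my instinctive worry, but summed counts do not seem to run high, so I won't halve them. I'll confirm close rankings by qPCR.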